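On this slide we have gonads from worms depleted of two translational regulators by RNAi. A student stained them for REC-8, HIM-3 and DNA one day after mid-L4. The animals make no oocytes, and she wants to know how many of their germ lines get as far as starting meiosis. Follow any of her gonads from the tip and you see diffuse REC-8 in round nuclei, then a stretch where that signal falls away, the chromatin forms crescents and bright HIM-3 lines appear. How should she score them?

Whenever several RNA regulators are missing, ask whether the marker could have disappeared for reasons of its own. That happens in gld-1 gls-1 double mutants. Their cells lose nucleoplasmic REC-8, form crescents and enter meiosis, yet HIM-3 is undetectable. You need phospho-SUN-1 there to confirm what the other two readouts are telling you.

Now look at our slide again. HIM-3 is bright in the depleted animals themselves, and it comes on just where REC-8 drops and the nuclei change shape. The marker has plainly survived this treatment, and three readouts give the same answer. There is no disagreement for another antibody to settle.

She should therefore use the standard scoring on the images she already has. She counts each germ line with that boundary and HIM-3-positive nuclei beyond it, divides by the number examined, and reports the fraction as scored by HIM-3, REC-8 and DAPI. The lack of oocytes does not alter those calls. Her question was whether meiosis begins, and cells can begin it without ever finishing.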